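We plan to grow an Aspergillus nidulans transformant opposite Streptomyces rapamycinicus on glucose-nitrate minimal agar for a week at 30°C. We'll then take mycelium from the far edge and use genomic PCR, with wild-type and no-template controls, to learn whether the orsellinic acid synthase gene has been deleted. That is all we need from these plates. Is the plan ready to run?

Your layout lets a large population build up around a small source of signal, and a signal divided many ways can become too weak to act. With this pair, even minimal agar gives thick mycelium whose induced yellow is hard to see, possibly for that reason. Anyone judging the deletion by colour could mistake an intact strain for a mutant.

Your answer, however, comes from genomic DNA. The gene is present or absent however little inducer each cell receives, so poor induction cannot change the result. Go ahead on the minimal agar as planned. Extract DNA, run your controls, and score the deletion from the PCR products.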